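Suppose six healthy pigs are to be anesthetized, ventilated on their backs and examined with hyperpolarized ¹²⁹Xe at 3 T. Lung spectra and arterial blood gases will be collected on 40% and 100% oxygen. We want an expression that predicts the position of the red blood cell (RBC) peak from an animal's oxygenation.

Inhaled xenon resonates separately in gas, membrane and red cells. Each measured dissolved shift contains the true shift plus a shared reference error, e. Subtraction removes it:

S = (δRBC + e) − (δmembrane + e) = δRBC − δmembrane.

If arterial saturation determined S, both gases would give the same value, since both saturate arterial blood. Yet in pigs δRBC falls from about 209 to 207 ppm as arterial oxygen pressure (PaO₂) climbs from roughly 180 to 390 mmHg. The whole-lung membrane peak remains near 197, so S shrinks from about 12 to 10 ppm. Human blood responds to oxygenation in the opposite direction, and the cause of the pig response is unsettled.

The expression must therefore be empirical and use pressure. Sparse evidence suggests a logarithm, whose slope would be −2/ln(390/180):

δRBC ≈ 209 − 2.6 ln(PaO₂/180 mmHg).

Use this for planning only. Before any contrast, scan at 40%, 100% and 40% again at equal inflation, measuring PaO₂ each time and confirming its return to baseline. If S narrows and recovers, fit your own coefficients, adding intermediate levels in random order to test the curvature.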